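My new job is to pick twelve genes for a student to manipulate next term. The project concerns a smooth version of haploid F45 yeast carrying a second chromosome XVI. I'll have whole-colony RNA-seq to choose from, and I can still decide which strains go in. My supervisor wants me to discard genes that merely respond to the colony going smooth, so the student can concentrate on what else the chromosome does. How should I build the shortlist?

The standard move would be to sequence flo11Δ and cross off everything it shares with the variant, but that would throw away good candidates. Extra XVI represses FLO11, and most of its strongest expression changes recur in flo11Δ. Yet F45 lacking CIS3 is smooth too, with little expression change. Looking smooth isn't enough to produce most of that shared response. My filter has to be based on cis3Δ.

First I'll make two independent isolates of each deletion in the fluffy parent. They'll grow beside the parent and variant for four days on YPD plates with 2% glucose, and I'll confirm that they're smooth.

Next I'll sequence replicate whole-colony RNA samples and calculate fold changes against the parent from that batch. For the extra copy, a workable correction is to leave XVI out of normalization and halve the variant's values for genes on it.

Then I'll take the variant's strongest responders and put the sizes of their changes side by side across strains. A genome-wide correlation won't do, as both deletions resemble the aneuploid about equally modestly by that measure.

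Genes that change by a similar amount and in the same direction in all three smooth genotypes are candidate smoothness effects, so those drop down the list. Genes shared only with flo11Δ stay eligible, annotated as reproduced by FLO11 deletion. Genes matched by neither stay eligible too.

I mustn't tell the student that the middle group are proven targets of Flo11 signaling. Feedback is one possible explanation, and altered cell packing is another. If it's packing, my filter could miss effects of internal architecture. Both deletions also keep irregular edges, so I haven't controlled for every feature of shape.

I'll submit all four genotypes and choose the twelve from the strong responders that cis3Δ fails to match.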